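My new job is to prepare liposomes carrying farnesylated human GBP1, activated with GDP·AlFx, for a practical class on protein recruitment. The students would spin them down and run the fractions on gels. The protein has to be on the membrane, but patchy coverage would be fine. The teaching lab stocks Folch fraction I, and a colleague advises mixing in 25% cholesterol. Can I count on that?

Yes, for binding. Adding 25% cholesterol restores GBP1 binding to Folch. It isn't established that the coat is continuous, but my class doesn't need that. Plain Folch mostly gives free polymers, which pellet anyway and would fool the students. Since lipid results aren't uniform across labs, I'll image our batch while preparing the class.

I'll extrude Folch with cholesterol to 100 nm, along with brain polar lipid, the first choice for stable coats. Each goes in at 0.5 mg/ml with 10 µM GBP1 in magnesium buffer, and a third tube gets no liposomes. Activation takes 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Then I'll dilute tenfold for negative-stain electron microscopy, distinguishing stretches of 30 nm fringe on vesicles from detached 60 nm discs and stacks.

If both lipids look bare, lipid-free polymers will send me to fresh lipids, and no polymers to checking farnesylation and activation. If only brain polar lipid carries protein, I'll stock that. If the cholesterol mixture carries it, the class gets the cholesterol mixture.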